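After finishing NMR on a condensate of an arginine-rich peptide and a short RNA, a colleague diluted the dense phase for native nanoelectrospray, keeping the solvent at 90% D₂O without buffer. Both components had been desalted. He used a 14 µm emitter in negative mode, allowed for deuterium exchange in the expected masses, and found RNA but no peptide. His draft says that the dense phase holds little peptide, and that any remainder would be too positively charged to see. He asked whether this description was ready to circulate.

The description is premature. Basic peptides can produce strong negative ions from H₂O, and D₂O itself can wipe out those signals while RNA stays prominent. The intensity seems to be scattered across numerous sodium adducts. Correcting the masses does not address this, and desalting does not rule it out. Above all, he needs to see the same material sprayed from H₂O.

1. He should prepare parallel samples in H₂O and in approximately 10, 25, 50 and 90% D₂O, with the same concentration and emitter opening throughout. Adding NaCl to H₂O is not a substitute for changing the solvent.

2. He should collect both polarities from each emitter, leave the tuning alone, and replicate every condition.

3. For peptide and RNA separately, he should divide the strongest peak's signal-to-noise in H₂O by its value at each D₂O level, once for each polarity. Where a peak disappears, the detection threshold gives a lower bound on the loss.

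4. He should count sodium adducts, which lie about 22/z apart, or 21/z where sodium displaces deuterium. If adduction climbs and the peptide fades much more in negative mode than in positive mode, the solvent is suppressing it.

5. He should attempt a rescue with emitters of about 1 µm. Ammonium acetate also helps, as does in-source activation at around 100 V, depending on the instrument. Activation may break up peptide/RNA complexes, and full recovery is unlikely.

6. He should list the components using all the spectra, then determine their ratio by quantitative NMR on fully dissolved material. H₂O has its own bias, because peptide can hide RNA there.

This behavior is documented for only a handful of molecules, mostly in unbuffered water. His own controls must establish whether it applies here, and he should not use the loss factors to rescale intensities. For now, the draft can say only that peptide was not detected under these spray conditions.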